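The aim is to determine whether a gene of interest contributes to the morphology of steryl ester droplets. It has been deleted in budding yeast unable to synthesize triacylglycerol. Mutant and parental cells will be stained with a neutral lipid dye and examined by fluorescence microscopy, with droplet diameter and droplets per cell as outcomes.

Ordinarily the strains would be compared at 30°C, but that invites false negatives, because droplets are then so scarce and small that even seipin deletion appears mild. Our primary comparison will therefore use cultures grown for 24 hours at 37°C, which increases steryl ester stores and droplet counts.

Parent, mutant and sei1Δ will be grown in triplicate at both temperatures, checked for viability and stationary phase, and compared by full diameter distribution. We will report no detectable effect only if warming adds droplets to the parent and leaves sei1Δ unmistakably abnormal.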